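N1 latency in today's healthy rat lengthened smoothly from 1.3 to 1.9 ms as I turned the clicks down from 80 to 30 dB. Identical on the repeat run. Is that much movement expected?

Yes, 0.6 ms over 50 dB is normal for a healthy rat, averaging 12 microseconds per dB. Quieter clicks bring nerve fibers to threshold more slowly and shift the response away from the fastest, most basal contributions, so N1 arrives later. A smooth curve that repeats is just what you want. Keep it as your baseline, and use the same click levels, polarity and filters for later comparisons.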